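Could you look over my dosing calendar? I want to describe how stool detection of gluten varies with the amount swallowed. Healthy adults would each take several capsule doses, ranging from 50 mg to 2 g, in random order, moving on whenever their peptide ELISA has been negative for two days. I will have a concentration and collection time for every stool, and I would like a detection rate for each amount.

Drop the rule that lets two negative days trigger the next capsule. After 2 g, peptides often show up on and off, occasionally returning around a week later and looking just like a new small dose. Whichever amount came next would get the credit.

1. Supply gluten-free meals and work upward from the smallest amount on fixed dates. No gap is established as sufficient, but try two weeks after any gram dose.

2. List the time from every preceding dose beside each positive. For now, use windows of 12 to 72 hours for 50 mg and 12 hours to eight days for 2 g. The longer one is the cautious choice for amounts in between.

3. When all of a dose's positives also fit an earlier window, mark it "indeterminate, possible carryover", regardless of intervening negatives. Calculate each rate with these cases as detected and again as undetected.

4. Leave out a later dose in some volunteers and test all their stools through its window. If they remain negative, keep the calendar and continue applying step 3. If a fresh aliquot confirms a positive, examine their diet and widen the gap.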